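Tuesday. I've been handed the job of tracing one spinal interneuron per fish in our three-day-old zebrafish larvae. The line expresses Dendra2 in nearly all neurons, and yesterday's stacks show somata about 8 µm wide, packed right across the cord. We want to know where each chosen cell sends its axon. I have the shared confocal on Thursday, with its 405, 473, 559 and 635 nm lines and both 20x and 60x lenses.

I can assign an axon to a soma only if that soma is the sole source of red. My reflex is 405 nm, but it would convert the neurons above and below mine, however low I set it.

Primed conversion suits this better. Blue light puts Dendra2 into a state that lasts milliseconds, and red light finishes the change. Needing both is probably what keeps it near the focus. I don't have to install anything to separate the beams, provided I use visible red and a high NA.

So the lens and mounting come first. I'll take the 60x NA 1.30 silicone objective and lay each larva on its side against the coverslip. At 20 µm deep I can expect a zone about 4 µm thick. By 50 µm it will be about as thick as my somata, so I'll go no deeper.

Next I'll borrow the power meter, since software percentages won't tell me what reaches the sample. I want 2–4 µW at 473 nm and 1–2 mW at 635 nm, roughly 1:500. Both must be on together, so sequential mode goes off. I'll use 2 µs per pixel, as lingering widens the zone.

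I'll focus halfway through the soma, place a 4–5 µm circle within its edges, and scan for several seconds to a minute, looking at 559 nm between bouts. If it's faint, I'll keep going or retry in half an hour. A weak red laser could mean several minutes. I must leave the blue alone, or I'll bleach the cell.

Spare larvae will tell me the shortest exposure I can trace from. Every fish gets a z-stack and side-view check, then 2–4 hours for the axon to fill.

The widths are from gels, and effects on physiology are untested, so I'll check cell health before anyone records from these neurons.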